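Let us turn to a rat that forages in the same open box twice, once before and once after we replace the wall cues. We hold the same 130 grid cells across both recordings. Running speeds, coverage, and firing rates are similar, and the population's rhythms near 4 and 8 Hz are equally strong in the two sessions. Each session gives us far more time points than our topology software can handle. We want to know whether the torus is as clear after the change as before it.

Most of you would keep the most active vectors from each session and treat them alike, and here you would be right.

When would I stop you? I would object if one dataset were a Poisson simulation without oscillations. Selecting high activity there gathers noise, while in a recording it seems to gather the dependable peaks of a common rhythm. Random selection tips the contest the other way, so that comparison needs both rules and an oscillating control. But today we have two recordings of the same cells with equally strong rhythms. Our rule picks the same kind of moment on both sides.

So take the 15,000 movement vectors with the highest mean activity in each session. Keep six principal components, thin by density to 1,200 points, and compute the barcodes through H2. Ask whether two loops and one cavity outlast those in shuffled data, and whether they exist together. Then compare their prominence between sessions, using variation within a session to judge whether a difference deserves attention.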